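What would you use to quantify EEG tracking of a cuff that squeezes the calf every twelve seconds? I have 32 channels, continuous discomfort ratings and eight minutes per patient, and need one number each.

I'd use the noise-subtracted amplitude at the squeeze frequency alone, 0.083 Hz. That gives one value in microvolts. Continuously rating something this slow can add peaks at the harmonics, so summing them risks scoring the task too.

- High-pass at 0.01 Hz, correct eye artifacts and reference to averaged mastoids. Average a cluster chosen in advance, such as Cz, FC1 and FC2.

- Take one FFT over a whole number of cycles. Your 480 seconds hold 40, so the squeeze frequency lands exactly on a bin. Interpolate brief artifacts or remove whole cycles to preserve the timing.

- Subtract the mean amplitude of about four bins on each side, skipping the immediate neighbors. Keep negative scores, since zeroing them biases the group mean, and confirm that scores exceed zero across patients.

Look at the pooled spectrum and average cycle, because abrupt inflation can produce real sensory harmonics, along with brief evoked responses best removed and measured separately. How much rating adds with a cuff is uncertain, so report harmonics separately unless you can score them from runs without rating. Until you have that control, even 0.083 Hz is provisional. Comparing scores from the first and last four minutes gives a quick check on stability and habituation.

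I'd keep the ratings as a separate outcome. Both signals repeat with the cuff, so they can correlate even if the EEG has nothing to do with discomfort. Keep the rating hand and instructions the same for everyone.

If occasional large artifacts dominate, phase consistency across cycles at 0.083 Hz is a good alternative, although it discards response size.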